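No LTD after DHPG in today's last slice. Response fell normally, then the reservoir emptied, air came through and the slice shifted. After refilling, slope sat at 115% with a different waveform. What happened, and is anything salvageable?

The slice almost certainly moved relative to your electrodes, so you were stimulating and recording a different set of synapses. That explains both the new waveform and the 115%, although interrupted flow may have added some hypoxia or damage. Your original baseline no longer applies, so this recording can't tell you whether LTD occurred.

Exclude it from the LTD analysis and log it as a perfusion failure. Renormalising or repositioning won't recover the comparison, and I wouldn't induce again in a slice that has already seen DHPG. You can keep the baseline and any initial input/output or paired-pulse data. The acute depression is usable too, provided the full application and peak came before flow faltered.

Before the next run, clear the air from the lines, check the flow rate and make sure the slice is held securely. At 2 to 3 mL/min, a 90-minute recording uses up to 270 mL, so start with about 400 mL and set a timer to check the level during washout.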